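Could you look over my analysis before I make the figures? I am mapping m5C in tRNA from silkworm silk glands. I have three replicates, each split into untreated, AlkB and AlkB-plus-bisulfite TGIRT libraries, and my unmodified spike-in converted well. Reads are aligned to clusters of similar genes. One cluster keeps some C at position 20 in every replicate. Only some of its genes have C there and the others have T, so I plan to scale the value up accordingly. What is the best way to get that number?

A uridine carrying acp3U is often read as C after TGIRT, with or without bisulfite, and AlkB does not remove the modification. Position 20 is one of its usual locations. Your T-containing genes could therefore be supplying the whole signal, and scaling up would magnify it. Replicates would repeat the error faithfully, and an unmodified spike-in cannot reveal it.

I would hold the figure and proceed in this order.

First, tabulate which members are expressed and what each encodes at position 20. Find other positions that distinguish them.

Second, use only those other positions to sort the AlkB-only reads. Position 20 must play no part, or miscalled reads will be filed under the C genes. The share assigned to C genes is f.

Third, calculate C/(C+T) at position 20 among reads assigned to the T genes. This is e, and because that library never saw bisulfite, it has nothing to do with conversion. If sorting is impossible, examine clusters with only T at that position as a rough guide.

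Fourth, inspect the untreated library. A mismatch in the T genes that persists after AlkB fits acp3U. A mismatch in the C genes that AlkB erases fits m3C, and your cluster could have both.

Fifth, compare bisulfite retention with (1−f)·e, the amount expected with no methylation. Where you can, also sort the bisulfite reads using differences that survive conversion. You need either retention in the C genes themselves or a clear excess over that expectation. Only then estimate methylation as [retention − (1−f)·e]/f.

Finally, look for neighbouring retained Cs that would indicate poor conversion, and remember that 20 is not among the usual m5C positions, such as 34, 38, 48–50 and 72.

If the site fails, drop it and describe it as likely misreading of a modified uridine, probably acp3U. Avoid even the phrase "modified cytosine". Confirming the chemical identity would take a method such as mass spectrometry.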